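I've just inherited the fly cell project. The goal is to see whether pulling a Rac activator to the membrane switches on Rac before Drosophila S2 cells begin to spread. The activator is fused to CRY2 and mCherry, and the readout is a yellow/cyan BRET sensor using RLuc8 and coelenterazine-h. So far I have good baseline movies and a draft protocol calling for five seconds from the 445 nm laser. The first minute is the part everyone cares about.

That laser will hit the reporter as well as CRY2. Light around 440 nm can dim RLuc8 with this substrate for a minute or two, possibly because coelenterazine-h absorbs there, though the mechanism is unsettled. Can I trust the ratio to cancel it? No, because a 10% loss confined to cyan would give 1/0.9, and I would report an 11% Rac response exactly when I hoped to see one.

So I need a different stimulus. I'll use a tight 490 nm band for 100 ms, beginning around 55 µW/cm², which should still activate CRY2. I'll pick cells by mCherry and settle on the least light that dependably moves it to the membrane.

I also need S2 cells carrying just the sensor, with substrate added and the same flash delivered. Leaving them dark would tell me nothing about this problem. I'll examine each channel, but real Rac sensing should lower cyan too, so those cells are my deciding test. The settings come from HeLa work, and I won't assume they transfer to fly cells until I see recruitment alongside a level control trace.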